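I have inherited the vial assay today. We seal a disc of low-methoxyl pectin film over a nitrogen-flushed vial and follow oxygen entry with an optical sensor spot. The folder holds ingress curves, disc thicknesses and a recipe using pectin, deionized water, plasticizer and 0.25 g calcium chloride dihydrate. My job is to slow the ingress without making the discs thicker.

I need to consider what accompanies the calcium. Chloride leaves unbuffered pectin near its pKa of 3.5, with half its carboxyls protonated, so adding more is unpromising. Propionate should lift the pH toward 4.8 and slow oxygen entry, probably by freeing more carboxylates for bridging. I will therefore match the calcium with 0.25 × 1.27 = 0.318 g anhydrous calcium propionate and read the casting pH. Since the benefit has not appeared in every lab, I will run replicate vials with each salt at our working humidity, comparing permeance times thickness.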